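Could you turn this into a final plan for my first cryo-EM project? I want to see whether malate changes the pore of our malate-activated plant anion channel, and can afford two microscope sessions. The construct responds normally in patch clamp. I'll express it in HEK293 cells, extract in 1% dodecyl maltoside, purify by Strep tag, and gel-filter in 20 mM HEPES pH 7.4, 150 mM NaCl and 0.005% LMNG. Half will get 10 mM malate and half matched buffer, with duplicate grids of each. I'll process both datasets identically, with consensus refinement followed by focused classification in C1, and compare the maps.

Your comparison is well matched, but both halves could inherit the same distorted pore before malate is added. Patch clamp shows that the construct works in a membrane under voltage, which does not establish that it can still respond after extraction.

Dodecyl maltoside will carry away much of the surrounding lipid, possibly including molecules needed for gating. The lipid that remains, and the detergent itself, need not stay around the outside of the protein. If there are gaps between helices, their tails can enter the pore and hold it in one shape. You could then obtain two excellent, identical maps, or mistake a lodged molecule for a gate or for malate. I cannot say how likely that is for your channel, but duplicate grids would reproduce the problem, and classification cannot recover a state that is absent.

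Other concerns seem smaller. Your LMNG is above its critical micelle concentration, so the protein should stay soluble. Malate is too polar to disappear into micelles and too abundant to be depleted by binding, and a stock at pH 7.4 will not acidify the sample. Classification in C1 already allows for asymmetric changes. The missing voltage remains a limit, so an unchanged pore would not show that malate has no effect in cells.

Is there a specific ingredient, shared by both halves, that could take malate's place and erase the comparison? The strongest candidate would carry a similar carboxylate and concentrate in the micelle beside the protein. Your recipe adds nothing like that, since dodecyl maltoside and LMNG both have uncharged sugar head groups. What remains is the general uncertainty of any detergent structure. Nanodiscs would cost considerable optimization, could still leave lipid in the pore, and would not supply a voltage.

Go ahead with the expression and purification as written. Split one preparation, add 10 mM malate from a stock adjusted to pH 7.4 to one half and matched buffer to the other, and freeze the duplicate grids. Collect one condition per session and process them identically. Draw the focused mask around the whole pore and any side openings, so that elongated lipid or detergent density can be recognized. Compare class shapes and proportions, and if they match, report that no change was detected in detergent at zero voltage.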